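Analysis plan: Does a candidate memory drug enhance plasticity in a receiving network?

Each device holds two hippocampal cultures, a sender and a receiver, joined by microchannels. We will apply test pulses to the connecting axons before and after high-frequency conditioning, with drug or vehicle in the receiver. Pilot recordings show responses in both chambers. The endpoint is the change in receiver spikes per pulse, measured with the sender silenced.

The sender will receive 50 µM CPP plus 50 µM CNQX, with the receiver's fluid standing 2 mm higher. This suppresses excitatory transmission while preserving axonal conduction. Tetrodotoxin is excluded because it may enter the channels despite counterflow and remove roughly nine tenths of evoked responses, leaving little from which to estimate plasticity. Normal spontaneous receiver firing would not expose that loss. Since supporting evidence is limited, each device must show, before conditioning and at least 20 minutes after dosing, that sender responses have vanished and receiver responses remain near baseline.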